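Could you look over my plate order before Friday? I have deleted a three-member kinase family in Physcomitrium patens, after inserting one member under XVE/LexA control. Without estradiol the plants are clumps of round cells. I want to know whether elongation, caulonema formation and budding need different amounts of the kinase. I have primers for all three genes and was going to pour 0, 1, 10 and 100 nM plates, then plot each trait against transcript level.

Move most of your plates below 1 nM. Rescue can be nearly complete by that dose, and a doubling can change the developmental state, so your three induced plates might look identical.

Pour 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. Some lines need that top dose, so wait for it before concluding that rescue has levelled off or failed. If it adds expression or rescue, titrate from 1 nM to 1 µM. These doses are untested for your kinase, so recentre in twofold steps as needed.

Preculture on estradiol, regenerate protoplasts for two days and transfer them to the series. Check that solvent controls become round again and wild type ignores the hormone. Score shape, subapical cell length and caulonemata at five days, then gametophores at four weeks on ammonium-free medium at unchanged doses.

Rank traits by the lowest dose restoring each. Your transcript plot could mislead, because visibly different plants may all sit near the detection limit. Use the primers to compare transgene abundance with all three wild-type transcripts summed, which it may never reach.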